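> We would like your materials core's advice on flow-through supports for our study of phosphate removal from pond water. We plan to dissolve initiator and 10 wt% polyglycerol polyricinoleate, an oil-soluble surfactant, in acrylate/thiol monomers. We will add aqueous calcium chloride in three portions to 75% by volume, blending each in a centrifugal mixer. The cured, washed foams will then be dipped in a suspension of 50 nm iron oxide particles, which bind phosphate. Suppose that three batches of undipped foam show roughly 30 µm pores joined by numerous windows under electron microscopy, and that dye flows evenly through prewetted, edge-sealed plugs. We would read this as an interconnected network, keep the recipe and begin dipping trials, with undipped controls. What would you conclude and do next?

Your reading depends on what happens to the films between the water droplets, so I will trace those first. The oil-soluble surfactant should keep the monomers continuous, while calcium chloride limits droplet coarsening. At 75% water, the droplets are only modestly crowded, and polyglycerol polyricinoleate is known as a strong stabilizer. The films could therefore survive curing and leave closed cells. However, you see numerous windows in three batches, which answers that concern about the recipe.

Could those windows have opened during fracture or under the microscope's vacuum? Thin films can tear that way, but dye also passes through plugs that have not been in the microscope. Could the dye be going around the foam or along a crack? The sealed edges address the first route, and even flow argues against the second. The polymer may resist wetting when dry, but you have shown that it conducts water once prewetted, which is a practical state for both dipping and use.

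Washing then has to remove the salt and loose surfactant. Leftover calcium could capture some phosphate and be mistaken for iron oxide activity. Yet calcium chloride is very soluble, the pores are accessible to the wash, and your undipped controls share that history, so they would reveal such background removal. Residual surfactant might affect particle adhesion, but dipping is itself the direct test of that.

Finally, the particles must get inside. At 50 nm, they are about 600 times smaller than the pores, and windows in foams of this kind are usually micrometres across. Dispersed particles should pass easily. Aggregates might lodge near the surface, but nothing you describe points to that, and it would call for adjusting the suspension during the trials without reformulating the support.

I would conclude, with good confidence, that you have a reproducible, interconnected network, because imaging and flow support it independently. How much iron oxide it holds and how much phosphate it removes are the questions for your next experiment. Keep the recipe and begin the dipping trials with undipped controls, as you propose.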